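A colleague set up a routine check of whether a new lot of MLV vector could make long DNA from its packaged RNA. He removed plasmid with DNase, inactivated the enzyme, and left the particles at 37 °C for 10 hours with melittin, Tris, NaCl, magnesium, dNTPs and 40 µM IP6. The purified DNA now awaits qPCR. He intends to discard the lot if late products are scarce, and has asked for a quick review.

Scarce late products could condemn a good lot, because this mix lacks the millimolar ribonucleotides that permeabilized MLV needs for efficient synthesis. He should repeat the incubation with 6.7 mM neutralized ATP or CTP, changing nothing else. Substituting GTP, UTP or more IP6 would hold the cores together without bringing back full activity, so good core recovery would be no reassurance. Since this dependence is known from just one buffer system, he should run his original mix alongside and compare DNA yields before deciding the lot's fate.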